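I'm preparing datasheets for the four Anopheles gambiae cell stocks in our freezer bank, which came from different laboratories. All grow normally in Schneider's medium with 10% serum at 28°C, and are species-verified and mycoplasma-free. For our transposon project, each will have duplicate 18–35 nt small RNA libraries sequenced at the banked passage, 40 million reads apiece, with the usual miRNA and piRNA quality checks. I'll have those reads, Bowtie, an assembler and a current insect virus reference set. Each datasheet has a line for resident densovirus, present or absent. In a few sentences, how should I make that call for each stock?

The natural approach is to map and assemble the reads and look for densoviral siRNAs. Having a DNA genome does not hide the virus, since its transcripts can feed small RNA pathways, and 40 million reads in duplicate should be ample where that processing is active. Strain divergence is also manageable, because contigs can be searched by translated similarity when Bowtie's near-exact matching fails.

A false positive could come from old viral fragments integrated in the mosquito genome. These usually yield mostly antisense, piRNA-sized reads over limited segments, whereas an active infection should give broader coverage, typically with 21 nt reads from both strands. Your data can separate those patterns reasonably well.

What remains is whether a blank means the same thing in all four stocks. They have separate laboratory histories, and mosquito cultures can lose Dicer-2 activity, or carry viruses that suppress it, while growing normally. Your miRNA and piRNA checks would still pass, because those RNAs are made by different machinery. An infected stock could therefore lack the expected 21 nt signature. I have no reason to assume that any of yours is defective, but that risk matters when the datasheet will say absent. Would intact silencing machinery make a blank safe, then? Only if this virus also supplied RNA that the machinery processes. A densovirus replicates through DNA and need not make much double-stranded RNA, so even normal host siRNAs would not show that it must appear. Neither depth nor duplicates can recover RNAs that were never made, and an infected stock risks looking clean even beside another that gives abundant viral reads.

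I would therefore test every stock at the banked passage by PCR on extracted DNA, using two separated viral targets outside any piRNA-only patch, with host-gene, positive and blank controls. Enter present when both amplify, even if the libraries are empty, and "not detected by PCR" for a controlled negative. Until then, a stock without viral reads should be listed as "undetermined; no viral small RNAs detected".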